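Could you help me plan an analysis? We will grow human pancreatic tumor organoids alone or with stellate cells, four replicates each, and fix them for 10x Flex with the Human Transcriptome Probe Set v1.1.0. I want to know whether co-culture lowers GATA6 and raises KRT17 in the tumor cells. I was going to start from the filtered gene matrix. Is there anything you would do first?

Yes, look at both genes probe by probe. In cultures like yours, one probe can provide almost all the counts, even for an abundant gene, and the gene matrix hides that by summing.

From the raw probe-by-barcode matrix, pool each probe's counts by sample and cell type. Include stellate cells as negatives for whichever gene they should lack. Compare probe totals, normalize each pool to its total counts, and calculate each probe's co-culture to monoculture fold change.

As for why it happens, unequal probe efficiency is the likely explanation, but it is untested. A weak probe might instead cover a little-used isoform, or a strong one might also bind a related transcript. This check cannot settle the cause, and you can act without knowing it. The uncertainty does argue against simply deleting weak probes, which could discard real signal or keep the wrong one.

Use RNA in situ hybridization if fold changes differ beyond replicate scatter, weak probes are too sparse to judge, or negative cells clearly exceed ambient background. Otherwise, report the default sums.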